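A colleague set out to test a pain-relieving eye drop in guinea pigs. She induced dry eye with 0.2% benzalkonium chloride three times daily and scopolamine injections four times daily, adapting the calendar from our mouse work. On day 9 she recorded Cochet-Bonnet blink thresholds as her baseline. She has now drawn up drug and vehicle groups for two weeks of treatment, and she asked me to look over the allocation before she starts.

Her baseline is too early. Around day 10, this regimen leaves corneas swollen, sometimes ulcerated and nearly numb. By day 21 they become hypersensitive despite unchanged dosing, so her comparison would confuse that reversal with treatment. She should continue induction under veterinary monitoring and repeat the baseline on day 21. She can randomize once edema and ulcers have largely resolved, dryness persists and sensitivity exceeds that of saline controls. Treatment then runs from days 22 through 35, with both inducing agents continued. This timing rests on limited evidence, so those checks matter.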